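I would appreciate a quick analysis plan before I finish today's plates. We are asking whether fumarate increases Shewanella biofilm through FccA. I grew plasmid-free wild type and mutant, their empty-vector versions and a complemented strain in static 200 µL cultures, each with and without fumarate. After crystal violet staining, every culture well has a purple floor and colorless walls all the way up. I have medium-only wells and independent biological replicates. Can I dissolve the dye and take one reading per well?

Yes, go ahead. Whole-well readings become misleading when a heavy ring at the air–liquid interface, sometimes encouraged by an empty vector, outweighs a change on the bottom. Your walls are colorless in every condition, including the vector strains, so the dye you dissolve will already represent the bottom film.

Add 250 µL of 30% acetic acid to each well, cover for 15 minutes and mix. Transfer 100 µL to a clean plate and read at 590 nm. Treat the medium-only wells identically and subtract their mean. Dilute anything beyond the reader's linear range and correct for that dilution.

Average technical wells within each biological replicate, then calculate each strain's response to fumarate with its uncertainty. Compare the responses of plasmid-free wild type and mutant directly to test the role of FccA. Next, compare the complemented strain with the empty-vector mutant to assess rescue, using the empty-vector wild type as the reference. Measuring succinate production will confirm independently that fumarate reduction has been restored.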